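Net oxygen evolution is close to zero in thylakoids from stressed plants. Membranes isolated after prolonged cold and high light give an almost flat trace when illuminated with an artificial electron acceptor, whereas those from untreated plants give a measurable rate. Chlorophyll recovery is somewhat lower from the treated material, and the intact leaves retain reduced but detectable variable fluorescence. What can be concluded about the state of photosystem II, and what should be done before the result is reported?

Photosystem II is probably impaired, but the flat trace doesn't show complete loss. Variable fluorescence means some centres still work in the leaf, and stressed tissue may lose further activity during isolation. Before reporting:

1. Co-extract treated and untreated leaves. A less than additive rate suggests inhibitors, so add PEG or PVP and wash more.
2. Check for oxygen uptake masking evolution by illuminating with DCMU, and repeat with fresh DCBQ at equal chlorophyll and saturating light. In cold-acclimated pine, light-driven uptake can cancel evolution despite acceptors. Other species may differ, so compare both preparations in air and purged to zero oxygen with nitrogen before and just after adding membranes. A higher purged rate indicates masking.
3. Measure DCPIP reduction with and without diphenylcarbazide. Restoration points to damaged water oxidation.
4. Blot for D1 per leaf area and follow Fv/Fm recovery to separate centre loss from sustained quenching.

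If it persists, report net activity as below your stated detection limit, alongside chlorophyll recovery and leaf fluorescence.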